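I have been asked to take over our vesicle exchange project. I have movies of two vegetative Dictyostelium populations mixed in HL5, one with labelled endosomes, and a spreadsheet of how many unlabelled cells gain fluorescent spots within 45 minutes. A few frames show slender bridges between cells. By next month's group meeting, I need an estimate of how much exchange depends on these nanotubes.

The usual first move would be to add latrunculin and treat whatever transfer survives as background. In this organism, though, 10 µM latrunculin B would give me around 25 times more tubes, and my subtraction could go negative. Switching to 5 µM latrunculin A would still leave tubes. Microtubules may sustain them, so round cells with disrupted F-actin would prove nothing.

I will use 50 µM cytochalasin D for the baseline. Support for that choice is slim, so I need four DMSO-matched wells: solvent, cytochalasin, 10 µM latrunculin B, and both. After 30 minutes at 22 °C, with the drugs still on, I will take live z-stacks and count suspended bridges among roughly 1,000 cells per treatment over three separate days. Latrunculin should show that I can see tubes, while both cytochalasin wells should have virtually none.

If that holds, I will calculate solvent transfer minus cytochalasin transfer. Engulfment and movement may suffer too, so my slide will say "cytochalasin-sensitive transfer", and I will look for endosomes actually crossing bridges.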